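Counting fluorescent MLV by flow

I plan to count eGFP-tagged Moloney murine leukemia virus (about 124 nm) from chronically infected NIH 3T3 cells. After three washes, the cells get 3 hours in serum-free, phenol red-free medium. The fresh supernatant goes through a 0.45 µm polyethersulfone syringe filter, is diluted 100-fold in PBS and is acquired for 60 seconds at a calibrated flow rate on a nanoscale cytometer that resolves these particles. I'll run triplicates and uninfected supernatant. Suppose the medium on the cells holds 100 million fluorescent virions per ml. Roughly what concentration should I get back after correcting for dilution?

The reference value describes unfiltered medium, whereas the cytometer sees a filtered, diluted sample. Neither flow calibration nor the uninfected control corrects for virus lost between the two, so any loss passes directly into the result.

The filter is the obvious candidate. A large undercount would require strong adsorption or most virions being in sizeable clumps. However, a 124 nm particle is well under a third of the nominal pore diameter, and polyethersulfone is hydrophilic and low-binding. Virus shed over three hours, without pelleting or freezing, should be mostly single, and washed cells supply little debris to clog the membrane. The absence of serum may allow slightly more adsorption, but a rough loss of up to 10 to 20% is more plausible than a severalfold one.

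Coincidence could also lower the count. After dilution there are one million virions per ml, which at an illustrative 10 µl per minute gives about 170 events per second. With pulses lasting microseconds to tens of microseconds, overlap is around 1% or less.

Fluorescent vesicles could push the count upwards, since uninfected supernatant lacks eGFP and cannot reveal them. They would have to rival the virions in number and share their scatter and fluorescence, which is unlikely for a short harvest gated on a resolved virus population.

The dilution-corrected result should therefore be close to 100 million fluorescent virions per ml, perhaps roughly 80 to 100 million after ordinary handling losses. At the illustrative flow rate, that corresponds to about 8,000 to 10,000 events in 60 seconds.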